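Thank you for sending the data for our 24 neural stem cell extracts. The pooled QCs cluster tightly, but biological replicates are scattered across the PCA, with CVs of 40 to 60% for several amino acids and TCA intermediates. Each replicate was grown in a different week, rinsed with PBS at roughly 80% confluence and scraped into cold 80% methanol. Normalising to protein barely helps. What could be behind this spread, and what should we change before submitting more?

The likeliest cause is that the cultures were in different metabolic states at harvest, particularly from differences in time since feeding and cell density. Tight pooled QCs largely clear the instrument, but say nothing about culture or extraction. Amino acids and TCA intermediates follow nutrient depletion, which protein normalisation cannot correct. Seed counted cells, harvest a fixed time later, and give a full, measured medium change at a set interval beforehand, such as four hours.

Next is harvesting. A slow rinse lets metabolites leak, while an incomplete one leaves medium rich in amino acids. Handle one plate at a time, rinse for under ten seconds, aspirate completely and immediately add a fixed volume of 80% methanol at -80°C, containing labelled internal standards. Use 0.9% saline for the rinse, since phosphate can interfere with LC-MS.

Third is weekly drift in reagents or differentiation. Use single lots of medium, supplements and coating, fresh growth factor aliquots and a narrow passage range. Protein may also be a poor denominator if laminin or Matrigel contributes to it, so count a parallel well instead.

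You can narrow this down with the existing data. Colour the PCA by week, feeding interval and passage, then try median or probabilistic quotient normalisation. If most metabolites move together and the spread collapses, the problem is sample amount, and these data may be usable. High glucose, HEPES or phenol red in the outliers suggests carryover, while low glutamine in cultures left longest suggests depletion. If every condition was grown each week, include week as a blocking factor, which may recover your comparisons.

Before another full submission, send one condition as four wells in each of two weeks, with spent medium. Aim for CVs below about 20% within a week. Scatter within weeks implicates handling, whereas separation between weeks implicates culture. If that separation persists, grow all conditions side by side in each of four or more weeks and compare each with its own control.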